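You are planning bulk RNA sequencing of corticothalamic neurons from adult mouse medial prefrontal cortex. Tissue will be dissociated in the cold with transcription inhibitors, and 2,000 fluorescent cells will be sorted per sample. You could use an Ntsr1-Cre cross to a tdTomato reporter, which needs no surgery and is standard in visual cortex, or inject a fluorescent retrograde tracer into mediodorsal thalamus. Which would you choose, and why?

Model answer: Gene induction during dissociation is a common concern, but cold handling and inhibitors limit it equally for both options.

The options differ in that the cross identifies cells by a proxy established in another area. The association between a transgene and a cell class can be local, and a sorter collects fluorescent cells whether or not it still holds. Here, other projection classes could enter the pool, and their transcripts would be mistaken for prefrontal specializations of corticothalamic neurons.

There are grounds for suspicion. With Cre-dependent AAV in adult prefrontal cortex, Ntsr1-Cre may label a limited layer 5a population projecting densely to accumbens (GN220), or predominantly layer 6 corticothalamic cells (a line listed as GN209). Laboratories' findings conflict, and the role of founder line is untested. A reporter cross also records developmental Cre activity, so it might match neither pattern.

The retrograde tracer is the better choice, because it selects cells by the projection of interest. Anyone wishing to use the cross should first confirm the founder line and locate its red cells against calbindin, Ctip2 and FoxP2 counterstains. They should image both accumbens and thalamus after a local injection of Cre-dependent GFP AAV, since red axons could come from anywhere. Unless the red cells lie mainly in layer 6 and overlap well with a thalamic tracer, sort on the tracer.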